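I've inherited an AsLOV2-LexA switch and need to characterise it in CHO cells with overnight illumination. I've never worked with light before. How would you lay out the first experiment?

I'd use two identical plates, one lit and one wrapped loosely in foil, in the same incubator. On each, put triplicates of reporter alone, reporter with a constitutive LexA activator (or plain LexA if yours represses), and reporter with the switch at three doses. For 24-well plates, try 10, 30 and 100 ng of switch with 200 ng of LexA operator reporter and a constitutive normaliser, made up to 500 ng with empty vector. Luciferase is convenient, or use mCherry for flow, as blue light can bleach GFP.

Transfect at about 70% confluence, splitting each mix between plates. After 6 hours or so, change to medium without phenol red or HEPES, which can become toxic when illuminated with riboflavin. Then give 450 to 470 nm light for 16 hours at about 1 mW/cm², 5 seconds on and 25 off. Measure the intensity at plate level, and check beforehand that a dummy plate stays at 37°C.

Room light can activate AsLOV2, so handle both plates under dim red light until lysis or fixation.

Compare raw lit and dark values as well as fold change. High dark activity calls for less switch, a weak response for more frequent pulses, and a drop in the lit constitutive control for less light. Once you have the best DNA dose, vary the light and repeat on three separate days.

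When you add a dark-state control, try Q513L (full-length phototropin numbering) first, since the usual C450 mutants and the lit-state mimic I532E/A536E can still switch under overnight light. This varies between constructs and labs, so check that Q513L's output on both plates matches your unmodified switch in the dark.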